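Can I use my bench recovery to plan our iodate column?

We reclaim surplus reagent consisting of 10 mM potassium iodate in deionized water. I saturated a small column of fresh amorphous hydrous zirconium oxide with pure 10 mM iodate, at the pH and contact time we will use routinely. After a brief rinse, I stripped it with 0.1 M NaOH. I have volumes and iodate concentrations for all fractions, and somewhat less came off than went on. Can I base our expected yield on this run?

Yes. A test with concentrated pure iodate misleads when the working feed is more dilute and contains sulfate, because the alkali-resistant residue largely vanishes under those conditions. Your surplus reagent is itself pure 10 mM iodate, so your test already represents the job. Calculate recovery in the ordinary way.

1. Check that the last loading fractions had settled at the feed concentration. Otherwise, the column had not reached its full capacity.

2. Calculate uptake as q = Σ(C₀ − C)ΔV/m. Here C₀ is the feed concentration, C is the concentration in each fraction, ΔV is that fraction's volume, and m is the oxide mass. Using mmol/L, liters and grams gives mmol/g. Expect something near 1 mmol/g.

3. Check that the final NaOH fractions contained negligible iodate, and continue stripping if they did not. Add up concentration times volume for all the strip fractions.

4. Divide that total by qm. This is your first-cycle recovery. With your feed, it is normal for roughly a tenth to a fifth of the bound iodate to stay behind.

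5. Confirm the shortfall by measuring iodine on the stripped solid. Use a duplicate column if you want to keep this bed intact.

6. Rinse the bed, then pass 0.1 M HCl until the effluent pH matches the inlet. Most uptake relies on protonated hydroxyl groups, so reusing the bed straight after alkali, or after salt solution alone, sacrifices much of its capacity.

7. Repeat the loading, stripping and acid treatment for several cycles. Report the first separately, and use the later ones for routine yield, since one run cannot tell you whether the same loss recurs.

Your present result is a sound estimate for a fresh bed on this reagent. Multiply uptake by bed mass and recovery to get the expected millimoles from its first strip.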